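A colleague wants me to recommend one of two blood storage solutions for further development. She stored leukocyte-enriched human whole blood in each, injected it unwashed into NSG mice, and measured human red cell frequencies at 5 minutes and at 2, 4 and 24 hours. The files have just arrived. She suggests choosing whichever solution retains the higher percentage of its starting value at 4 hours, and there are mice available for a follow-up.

Before ranking anything, I need to think about that starting value. Human cells are already partly sequestered at 5 minutes, and with this preparation they seem to re-enter the blood over the next 2–4 hours. I therefore expect her 4-hour values may well exceed 100%. A solution could win simply by causing more early sequestration, which shrinks the denominator. I will inspect the raw frequencies, but these files cannot cleanly separate return from clearance, so the decision needs the follow-up.

1. I will use leukoreduced red cells stored in each solution. This matters most, because it avoids the rebound that obscures clearance.
2. I will match body weights and give about one billion cells in 200 µl. Clearance appears saturable, so a smaller dose could masquerade as worse storage.
3. I will mix in about 20 µl of washed fluorescent mouse red cells, confirm that the red cells themselves fluoresce, and measure the human-to-tracer ratio before injection.
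4. I will fix the first bleed at 2 minutes, then sample through the first nine hours and at 24 hours. If she needs whole blood tested too, it gets its own pilot with dense sampling from 1 minute.
5. I will calculate recovery = human-to-tracer ratio in blood ÷ injected ratio, and show it with raw and normalized frequencies. Even packed cells can lose roughly a quarter to a half of the dose within 5 minutes, which normalization conceals.
6. I will confirm that the tracer stays stable and include diamide-damaged cells, which should clear faster from around 4 hours.
7. I will compare fitted half-lives with the observed 50% crossings, since a straight-line fit can give about double the logarithmic estimate.

I will recommend the solution with consistently higher recovery over the first several hours, as little will remain in either group at 24 hours. This model has a narrow evidence base, so I will withhold a ranking if the damaged control fails to separate.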